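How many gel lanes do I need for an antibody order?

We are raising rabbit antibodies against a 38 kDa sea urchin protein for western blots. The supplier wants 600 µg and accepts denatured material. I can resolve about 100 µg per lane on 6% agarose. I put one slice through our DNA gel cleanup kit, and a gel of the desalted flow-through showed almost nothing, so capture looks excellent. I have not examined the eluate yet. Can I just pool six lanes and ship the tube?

You would probably label that tube 600 µg and send far less. An empty flow-through shows that the protein bound, but says nothing about whether it came off. Under DNA kit conditions, much of it appears to stay on the silica, possibly because heating oxidizes it into crosslinked aggregates.

The most important change is to add reductant before you melt the slice. Even 2% DTT in the eluent will not make up for skipping it.

1. Per volume of gel, add 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl. The resulting 5 M NaI and 1 M NaCl bind protein better than guanidine buffers do.
2. Divide the gel percentage by 15. Yours gives 0.4% agarose, safely under the 0.8% above which recovery falls.
3. Add fresh DTT or β-mercaptoethanol to about 1% now, while the mixture is still unheated.
4. Adjust the pH to just under 5. This mainly helps proteins smaller than yours.
5. Warm until the gel has just dissolved and spin it through in portions, keeping to 200 µg or less per column.
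6. Rinse with absolute ethanol. The kit's aqueous ethanol wash can remove protein.
7. Elute with 0.1% SDS in 20 mM Tris, pH 8, after confirming that the supplier accepts this buffer. Plain Tris or water will fail.

The number of lanes is 600 divided by (100 × the fraction recovered). If you get back roughly three quarters, you need eight, plus a spare.

Measure that fraction first, because the evidence for these conditions is limited and column brands vary. Process known amounts with and without reductant. Run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE beside an input dilution series. Protein absent from all the collected fractions is probably still on the column. Label your shipment with the amount measured in the final pool.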